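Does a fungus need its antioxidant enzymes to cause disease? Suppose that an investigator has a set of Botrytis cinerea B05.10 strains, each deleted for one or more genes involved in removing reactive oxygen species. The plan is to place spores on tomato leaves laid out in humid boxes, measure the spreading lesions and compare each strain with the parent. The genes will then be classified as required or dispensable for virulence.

The leaves in those boxes are detached tomato leaves, on which B05.10 detoxification mutants lose little or no virulence. Stronger defects appear on attached bean, Nicotiana benthamiana and Arabidopsis, chiefly in strains lacking SOD1. Whether the host species or detachment accounts for this remains unsettled.

Substituting one other host is insufficient. The ap1 mutant, for example, is attenuated on bean and N. benthamiana but not on Arabidopsis, whereas only Arabidopsis shows ap1sod1 to be weaker than sod1. The sound procedure therefore uses all four.

1. Raise the hosts so that every mutant and the parent can be tested on them simultaneously. Leave the bean, N. benthamiana and Arabidopsis leaves on the plant.

2. Prepare ungerminated conidia at 100,000/mL. Pregermination makes the parent more tolerant of reactive oxygen species and shrinks the measurable effect of the Arabidopsis burst.

3. Inoculate bean and tomato with 20 µL droplets in Gamborg's B5 with 25 mM glucose. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.

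4. Perform three runs, with five plants per host and at least three inoculations per plant and strain.

5. Score lesions at 60 hours. Fit strain, host and the strain × host interaction, allowing for run and plant, and estimate each mutant's difference from the parent within each host.

A laboratory wishing to use detached tomato alone should first compare it with attached leaves of same-age tomato plants and with attached bean. The parent, the mutant and a sod1 control go on all three, using one spore batch per strain and identical droplets. The detached assay is retained for that mutant if it displays the defect equally well.

Classify a gene as dispensable only when its mutant also matches the parent on the attached hosts, and name those hosts in the conclusion.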